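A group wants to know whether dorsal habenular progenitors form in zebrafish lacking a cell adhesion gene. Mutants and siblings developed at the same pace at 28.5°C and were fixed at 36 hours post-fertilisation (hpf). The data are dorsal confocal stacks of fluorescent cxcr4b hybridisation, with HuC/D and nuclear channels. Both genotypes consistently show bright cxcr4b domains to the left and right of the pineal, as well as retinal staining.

Score the two domains as habenular progenitors and compare the genotypes directly, using the stacks already collected. The justification comes from how the signal arises.

Epithalamic cxcr4b is the sum of contributions from pineal projection neurons and from the habenulae. Paired staining is uninformative when the first dominates and the two cannot be told apart. That happens near 28 hpf, when pineal neurons lie on both sides of the midline and habenular expression is absent or confined to a few cells on the left. An embryo then looks much the same whether or not it will make progenitors.

These embryos were fixed at 36 hpf. The habenular contribution is robust by then, and the domains lie outside the pineal, so pineal neurons cannot account for them. An embryo without progenitors would have empty flanks. Presence of signal therefore answers the question, and routine scoring follows.

1. Code the files so that the scorer does not know the genotypes.
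2. Check retinal cxcr4b in each embryo, which shows that the hybridisation worked.
3. Find the pineal at the midline in the nuclear and HuC/D channels, and use it as the landmark.
4. Step through the sections and record cxcr4b as present or absent in the left habenula and in the right.
5. Decode the files. For each genotype and side, calculate the fraction positive as embryos with habenular signal divided by embryos successfully stained and imaged.
6. Report those fractions with their counts and a representative section from each genotype.

With both domains consistently present in mutants, the conclusion is that cxcr4b-expressing dorsal habenular progenitors form without this gene. Another fixation is unnecessary for that claim. Whether the cells later differentiate normally is a separate question, as is the state of the ventral habenula, which comes from a different progenitor pool.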